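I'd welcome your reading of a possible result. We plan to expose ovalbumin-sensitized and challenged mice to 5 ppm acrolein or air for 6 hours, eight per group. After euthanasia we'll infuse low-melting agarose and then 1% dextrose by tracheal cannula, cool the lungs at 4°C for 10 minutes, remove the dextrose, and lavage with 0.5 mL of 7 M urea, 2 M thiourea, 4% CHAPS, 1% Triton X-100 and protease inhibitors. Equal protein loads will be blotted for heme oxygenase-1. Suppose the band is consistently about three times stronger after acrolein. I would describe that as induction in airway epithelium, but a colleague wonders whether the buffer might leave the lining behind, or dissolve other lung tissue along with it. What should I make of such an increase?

Your colleague's questions turn on where the buffer can reach. The dextrose pushes the agarose into the alveoli, where it sets on cooling, and withdrawing the dextrose reopens the conducting airways. The buffer therefore meets mainly their lining. Mouse airway epithelium is thin, and urea, thiourea and these detergents dissolve exposed cells readily. Mucus may shield some patches, but that would mostly reduce yield, which equal protein loading accommodates.

Some deeper protein could come along, although the agarose protects the alveoli and the basement membrane slows access to underlying tissue during a brief lavage. To create a threefold increase by itself, that material would have to be rich in heme oxygenase-1 and consistently much more abundant after acrolein. That is unlikely with matched contact times. Plasma leaking through injured airways would tend to dilute the signal.

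Luminal inflammatory cells also deserve thought, since macrophages express heme oxygenase-1. However, both groups have ovalbumin inflammation, and most alveolar macrophages will be trapped in the agarose. The remainder would need to contribute very disproportionately to explain your band. Meanwhile, the epithelium directly encounters acrolein, an electrophile that activates Nrf2, and six hours is enough for this protein to accumulate.

I would read the increase as you do, as roughly threefold induction of heme oxygenase-1 in the airway epithelium of allergic mice. Describe the sample as an epithelium-enriched airway lysate. Immunostaining would tell you which cells respond, but your interpretation is reasonable without it.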